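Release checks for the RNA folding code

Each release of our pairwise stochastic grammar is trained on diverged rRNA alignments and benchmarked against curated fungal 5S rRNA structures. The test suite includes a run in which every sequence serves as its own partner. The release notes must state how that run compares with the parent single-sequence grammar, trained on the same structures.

1. Compare positive predictive value (PPV, correct/predicted pairs) as well as sensitivity (correct/reference pairs), scoring only the target. Expect self-pairing to preserve sensitivity but cost up to roughly ten PPV points, apparently because the model reads conserved loops as paired.

2. Calculate sensitivity/PPV for both runs. A rise at constant sensitivity exposes surplus pairs. Measure it for each release, because the expected size rests on one model.

3. Label self-pairing as a control, and recommend single-sequence folding when partners are identical, because the extra pairs bring no benefit.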